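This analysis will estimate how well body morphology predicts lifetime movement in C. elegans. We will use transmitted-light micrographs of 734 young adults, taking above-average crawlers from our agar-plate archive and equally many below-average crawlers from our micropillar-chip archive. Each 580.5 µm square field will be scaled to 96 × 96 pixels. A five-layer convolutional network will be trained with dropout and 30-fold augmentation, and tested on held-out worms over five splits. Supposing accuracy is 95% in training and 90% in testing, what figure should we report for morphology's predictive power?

I first ask what separates the two classes besides movement. Every good crawler comes from agar and every poor crawler from a micropillar chip, so the label is perfectly confounded with the platform.

Could the network see that? A 580.5 µm field reduced to 96 pixels gives about 6 µm per pixel. Pillars tens of micrometres across would remain obvious, as would differences in illumination and agar texture. These cues could easily supply the entire 90%. Dropout and augmentation will not remove them, and held-out worms share the same confounding, so the small gap between training and testing does not reassure me.

I could mask the background, but pillars also alter posture, and rearing in liquid can change body shape and optical contrast. Even an isolated worm could reveal its archive.

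I would report no figure for morphology's predictive power from this design. The 90% is accuracy at separating the two archives, most likely by recognising the platform. To get a usable estimate, I would take above-average and below-average crawlers from within each platform, retrain, and report held-out accuracy for each platform separately, checking that images with the worm removed score near chance.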